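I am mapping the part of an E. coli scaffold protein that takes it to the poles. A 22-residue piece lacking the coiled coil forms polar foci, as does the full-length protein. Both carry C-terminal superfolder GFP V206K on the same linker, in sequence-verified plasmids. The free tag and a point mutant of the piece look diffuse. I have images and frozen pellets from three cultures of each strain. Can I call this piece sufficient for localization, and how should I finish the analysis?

Yes, provided the counts and a blot bear out what you see. Removing a coiled coil makes such a claim doubtful when the tag can pair up and replace it, as mCherry apparently can. Your GFP has lysine at position 206, which disrupts its dimer interface. The piece is therefore already localizing with a strictly monomeric tag, and you can finish with the strains you have.

1. Run an anti-GFP blot on the pellets. Confirm that the fusions are intact and that the piece and its mutant accumulate to similar levels. A mutant that was clipped from its tag would look diffuse for a trivial reason.

2. Define a polar focus before counting, using a fixed distance from the cell tip and a fixed brightness relative to the cytoplasm. Apply that definition to images taken with the same settings, preferably with strain names hidden.

3. Inspect the transmitted-light images for refractile bodies at the foci, since aggregated protein also gathers at E. coli poles.

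4. Score about 100 fluorescent cells from each culture. Divide the number with polar foci by the total number of fluorescent cells scored.

5. Plot the three culture values and their mean for every strain, treating the culture as the replicate. The free tag gives the background, the full-length protein gives the reference, and the mutant shows whether targeting depends on the sequence.

6. If the piece stands clearly above both negative controls, report that it is sufficient to direct monomeric GFP to the poles at this expression level.

That wording makes no claim about whether the piece associates with itself, which these images cannot tell you. If you also want to say that it retains the scaffold's activity, you will need a functional assay. The localization claim can go ahead without one.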